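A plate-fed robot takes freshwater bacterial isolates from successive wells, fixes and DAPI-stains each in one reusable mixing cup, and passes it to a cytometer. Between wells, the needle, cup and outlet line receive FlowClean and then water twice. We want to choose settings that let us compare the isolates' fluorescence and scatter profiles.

Each isolate inherits leftover cells and, probably, leftover cleaner. If rinsing leaves a fraction r of cleaner at strength s, exposure is r × s. Raising s thus increases exposure, yet undiluted FlowClean dislodges little more than water does. Since even 10% can distort DAPI profiles, use one volume in 99 of ultrapure water before both rinses. Inherited cells remain: anticipate 1–4%, measured as 100 × blank concentration / preceding well's concentration. This is unproven on your robot, so interleave water wells and check profiles against hand preparations.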